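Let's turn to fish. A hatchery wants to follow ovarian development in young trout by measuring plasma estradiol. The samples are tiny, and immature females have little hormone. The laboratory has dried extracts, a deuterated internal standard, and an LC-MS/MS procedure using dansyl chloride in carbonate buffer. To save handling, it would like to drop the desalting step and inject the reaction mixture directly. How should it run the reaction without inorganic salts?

Put quinuclidine in the buffer's place. Add the free base, dissolved in acetonitrile, along with dansyl chloride, in an amount sufficient to neutralize the acid produced. Heat at 60 °C for 15 minutes initially, and use spiked trout extracts to find where more base or time stops helping.

Why pass over DMAP, our familiar catalyst? You would get only around two-thirds of the usual derivative, and with pyridine-3-sulfonyl chloride you wouldn't even get half. Quinuclidine should keep essentially all of it. The deuterated standard can correct a number, but it cannot make an immature fish's peak any taller. Had the laboratory chosen the aryl fluoride MPDNP-F, either base would serve, so ask this question afresh for every reagent.

Experience with this substitution is still sparse, so check it in trout plasma. Split a spiked extract between quinuclidine and carbonate, and give both halves the same desalting. Divide the first product area by the second and multiply by 100, hoping for about 100%. Leave the internal standard out of that calculation, since it conceals losses. Finally, route the early-eluting base to waste and measure your quantification limit in plasma.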